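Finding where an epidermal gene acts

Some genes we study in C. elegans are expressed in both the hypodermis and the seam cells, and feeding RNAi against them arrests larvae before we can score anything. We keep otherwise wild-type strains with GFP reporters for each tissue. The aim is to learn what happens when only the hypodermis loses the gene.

1. Express a hairpin in the ordinary background. Although worm RNAi is systemic, assuming that both tissues will go dark can badly overestimate spread. This design can strongly silence hypodermal GFP while the seam stays bright.
2. Drive it with dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. Native dpy-7 is weakly active in dividing seam cells and might silence them directly.
3. Follow the promoter with an outron, a few hundred base pairs of sense exon, an intron spacer, the antisense copy and the p10 3′UTR, so that the transcript folds into double-stranded RNA.
4. Test a GFP hairpin against a hypodermal reporter and scm::GFP first. Evidence for seam sparing is only qualitative, and other labs' results on spread are mixed.
5. Identify carriers with a red co-marker, and fix each tissue's exposure on non-carrier siblings, because saturation hides dimming.
6. Score each animal's signal as absent, reduced or unchanged, since silencing varies.
7. If the seam dims, retest in a sid-1 mutant. Recovery indicates transport, while continued silencing suggests promoter leakage.
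8. Target your gene, comparing carriers with non-carriers to confirm a local phenotype without arrest.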